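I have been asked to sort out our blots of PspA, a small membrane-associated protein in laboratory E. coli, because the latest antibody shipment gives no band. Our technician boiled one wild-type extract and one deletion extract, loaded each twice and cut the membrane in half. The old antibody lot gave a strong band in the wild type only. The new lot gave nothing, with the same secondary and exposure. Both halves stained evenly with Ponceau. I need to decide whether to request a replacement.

I would question the boiling if this protein had never shown up in heated extracts, since heat can erase the band of even a small membrane-associated protein. Here, though, the very same boiled sample gives a strong, specific band with the old lot. Plenty of PspA survived and transferred, so an unheated comparison is unnecessary for this decision.

The difference lies with the antibody. I will check the new lot's concentration and storage, retry it at a fresh dilution, and request a replacement if it still fails. Our sample preparation stays as it is.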